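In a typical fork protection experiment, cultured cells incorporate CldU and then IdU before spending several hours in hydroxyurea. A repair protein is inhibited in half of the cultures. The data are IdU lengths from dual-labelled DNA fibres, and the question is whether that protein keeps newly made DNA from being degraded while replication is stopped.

Consider a reversed fork whose two nascent strands pair to form an arm, each carrying label of length L. Let nucleases remove lengths x and y from its tip.

Antibodies stain either strand, so the visible length is L − min(x, y). When both strands are lost, as in BRCA2 deficiency, the tract shrinks. When y is zero, it measures L however large x becomes.

Digesting the unpaired remainder ideally changes the length to L − max(x, y), which reveals the loss. S1 nuclease does this because it attacks single-stranded DNA.

Accordingly, permeabilise the cells after stalling, give them 20 U/mL S1 in zinc-containing pH 4.6 buffer for 30 minutes at 37°C, then wash, collect and spread. Run buffer-only partners, and repeat each condition with 50 µM mirin during the stall to inhibit MRE11. Shortening relative to equally digested vehicle cells supports degradation if it requires S1 and mirin prevents it.

Since S1 also cuts daughter-strand gaps, confirm exposed nascent DNA by non-denaturing IdU staining. Support comes from limited work on RAD52 inhibition, so measure the effect in your own system.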